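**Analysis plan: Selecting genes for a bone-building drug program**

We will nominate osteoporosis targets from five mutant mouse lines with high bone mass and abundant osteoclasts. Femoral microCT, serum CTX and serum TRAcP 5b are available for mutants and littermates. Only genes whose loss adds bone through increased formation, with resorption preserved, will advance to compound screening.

Eligibility will depend on resorption per cultured osteoclast, measured in all five lines, with spleen precursors for both genotypes wherever bone fills the marrow. Serum will not qualify a line, because CTX can more than double despite failed resorption, and impaired TRAP secretion can distort CTX/TRAcP 5b. A line will advance only if its mutant/wild-type confidence interval on bone slices lies above a margin prespecified from wild-type variability and calcein labeling shows faster formation. Intervals below the margin will exclude the line, and those spanning it will prompt additional animals.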